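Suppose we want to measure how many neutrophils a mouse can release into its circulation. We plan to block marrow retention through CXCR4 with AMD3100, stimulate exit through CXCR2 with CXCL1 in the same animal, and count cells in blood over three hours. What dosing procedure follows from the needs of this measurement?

Each count requires a mouse that survives both drugs. Simultaneous injection kills mice quickly, even wild types, whereas staggered injection leaves them apparently well. Whether timing itself or something about delivery is responsible, it follows that we should copy the tolerated procedure whole: AMD3100 at 5 mg/kg intraperitoneally, then CXCL1 at 40 µg/kg intravenously 20 minutes later. Since outcomes vary among laboratories, tolerance needs confirming locally. We therefore dose a few mice this way under constant observation, and begin the cohort once they have come through well.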